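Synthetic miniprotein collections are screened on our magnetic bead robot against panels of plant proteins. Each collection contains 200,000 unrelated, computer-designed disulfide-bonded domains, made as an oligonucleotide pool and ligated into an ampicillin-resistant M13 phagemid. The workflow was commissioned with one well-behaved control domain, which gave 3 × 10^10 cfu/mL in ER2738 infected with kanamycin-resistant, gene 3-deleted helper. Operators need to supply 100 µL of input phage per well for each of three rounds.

A single control cannot predict how a collection will package. Some designs may harm their host, and superinfecting an F-positive pool can cut yields by orders of magnitude. Spread of those designs through F pili is a possible cause. Support comes from very few scaffolds, so begin by checking your collection.

1. Electroporate the ligation into ER2738, expand it without helper and isolate the pooled plasmids. This banks the collection before any phage are made.
2. Superinfect samples of the control, the collection and a half-and-half blend. A blend far below half the control's yield indicates suppression between cells. If the collection yields well alone, keep the existing workflow. Otherwise, continue below.
3. Prepare electrocompetent DH5alpha previously transformed with helper DNA. This host choice matters most, since cells lacking F pili are closed to reinfection. For the same reason, they need the helper as a plasmid.
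4. Introduce the pooled plasmids by electroporation and count transformants, T. The expected coverage of an even collection is 1 − exp(−T/200,000), so 600,000 gives about 95%. Collect more because synthesis is uneven.
5. Following recovery, incubate overnight at 32°C for better yield, shaking in a non-baffled flask. Include 50 µg/mL ampicillin and 70 µg/mL kanamycin so that cells keep both plasmids.
6. Remove the cells and titer on an F-positive strain, since the assay requires infection. Aim for 10^10 to 10^11 cfu/mL on ampicillin. Kanamycin counts reveal packaged helper and should be more than 1,000-fold lower.
7. Load buffered, blocked supernatant. Titer × 0.1 mL / 200,000 gives at least 5,000 copies per design, so PEG precipitation would add needless aggregation risk.
8. Sequence the DNA pool and packaged input, and assay display, because titer reveals neither missing designs nor misfolding.
9. Infect ER2738 with each eluate, isolate plasmids and resume at step 4. Adding helper to these recovery cultures could bring the problem back.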